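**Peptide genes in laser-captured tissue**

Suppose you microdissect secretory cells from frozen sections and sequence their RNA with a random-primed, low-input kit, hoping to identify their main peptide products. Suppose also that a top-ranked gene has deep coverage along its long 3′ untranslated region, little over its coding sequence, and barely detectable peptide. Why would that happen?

Untranslated reads raise whole-transcript scores, as established for two ant venom genes. Coding RNA is probably scarce, though it could be poorly captured. The excess itself remains unexplained.

1. Verify boundaries and mapping, because errors can mimic this pattern.
2. Compare the untranslated-to-coding depth ratio with those of abundant, similarly proportioned transcripts of similar length in that library. Shared skew means tackling library bias first.
3. If the gene stands out, try ranking by aligned coding bases divided by coding length, which excludes the excess. Report both rankings.
4. Quantify the peptide by targeted mass spectrometry, because neither ranking establishes a major product.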